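To make certain antibiotics, engineered bacteria must build a scaffold and attach a sugar. Adding the sugar pathway can sharply lower total output, for unknown reasons, while leaving no bare scaffold to suggest a shortage. Nevertheless, removing native pathways that draw on the sugar's precursor can raise production about tenfold. The general point is that a process can be losing its supply to other users while an obvious indicator looks healthy.

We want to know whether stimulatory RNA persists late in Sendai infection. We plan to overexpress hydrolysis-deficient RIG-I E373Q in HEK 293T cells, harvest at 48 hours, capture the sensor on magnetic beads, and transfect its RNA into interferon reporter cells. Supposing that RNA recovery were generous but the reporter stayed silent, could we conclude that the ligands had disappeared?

Generous recovery is the reassuring indicator here, and it says nothing about who received the supply. RIG-I corresponds to the precursor, host RNA to the native pathways, and viral RNA to the antibiotic that goes short. The likeness extends only to sharing, since the sensor is occupied and not consumed. Without hydrolysis it probably stays on host duplexes, and we could declare ligands absent from cells that are full of them. Nor can we delete the competitor, much of which is ribosomal RNA, so we must restore release.

RNA recovered with E373Q is essentially non-stimulatory even when wild type recovers clearly active material. Its silence therefore cannot establish disappearance. Use wild-type RIG-I at 48 hours, with an earlier harvest as a positive control and an irrelevant-protein pulldown at each time. Transfect about 250 ng per well of a 24-well plate, and express any late signal at background as an upper bound, using dilutions of the early sample.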